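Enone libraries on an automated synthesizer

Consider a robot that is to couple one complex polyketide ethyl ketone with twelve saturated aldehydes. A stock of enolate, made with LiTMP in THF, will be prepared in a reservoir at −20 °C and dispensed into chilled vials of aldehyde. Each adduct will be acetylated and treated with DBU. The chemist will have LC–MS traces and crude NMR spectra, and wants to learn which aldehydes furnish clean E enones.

Every ratio in such a library arises from two sources, the individual vial and the shared enolate stock. A mixture may therefore be blamed on an aldehyde when the reservoir is responsible. In conventional glassware, these ketones give about 3:1 E/Z when enolized above −30 °C, and excellent E selectivity when warmed only to −50 °C. The elimination does not erase that difference. Examples are limited, so its size must be checked on the instrument.

Program enolization for 30 minutes at −78 °C and 20 minutes at −50 °C, followed by recooling to −78 °C. Log the liquid's temperature and keep it cold during transfer. Chilled receiving vials are not known to repair earlier warming.

First take one aldehyde through all three reactions using both this program and the −20 °C version, and compare the crude NMR ratios. Clean E in both shows that the range matters little for that pair. Similar mixtures direct attention to the substrate and elimination, although −50 °C may still be too warm. If the warmer stock yields more Z, make the entire library from cold enolate.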